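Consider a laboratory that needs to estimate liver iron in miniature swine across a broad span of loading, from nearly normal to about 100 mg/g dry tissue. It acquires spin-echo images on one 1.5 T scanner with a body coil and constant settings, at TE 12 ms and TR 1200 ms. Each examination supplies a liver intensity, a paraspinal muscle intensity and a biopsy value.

A calibration that hastily discarded muscle because the settings are constant could sacrifice a little precision. Muscle referencing tends to add scatter on a stable scanner when TR is short, especially below about 34 mg/g. Here TR is 1200 ms, where the reference appears harmless or slightly helpful, so the standard ratio is appropriate. Calculate R = mean liver signal / mean muscle signal, fit ln(iron) = a + b × R, and exponentiate to predict. As the evidence is modest, confirm accuracy in animals excluded from fitting.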